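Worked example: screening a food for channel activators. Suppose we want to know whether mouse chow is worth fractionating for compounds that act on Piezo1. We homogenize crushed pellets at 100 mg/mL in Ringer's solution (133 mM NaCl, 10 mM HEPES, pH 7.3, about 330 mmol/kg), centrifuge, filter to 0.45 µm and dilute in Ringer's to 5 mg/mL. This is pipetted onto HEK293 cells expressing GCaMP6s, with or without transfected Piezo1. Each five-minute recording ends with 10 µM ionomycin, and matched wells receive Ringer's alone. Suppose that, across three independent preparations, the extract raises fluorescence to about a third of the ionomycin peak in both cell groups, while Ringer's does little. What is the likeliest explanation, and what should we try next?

The likeliest explanation is that something in chow raises calcium through the cells' own pathways, independently of the transfected Piezo1. An activator of this channel should give a much larger response in cells that overexpress it, and the quiet Ringer's wells argue against a pipetting artefact.

Could the extract simply be shifting osmolality or pH? Even if all 5 mg/mL dissolved as a sugar the size of glucose, it would add only about 28 mmol/kg. Much of chow is insoluble starch, fibre and protein, so the real addition is roughly a few mmol/kg on top of 330. The extract is also dilute and buffered by 10 mM HEPES. Neither shift plausibly explains a third of the ionomycin peak.

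Next, we should run a dilution series in both groups, with Yoda1 to confirm functional Piezo1 expression, to see whether a Piezo1-dependent response emerges as the shared one fades. If the curves still overlap, this screen gives us no reason to fractionate chow for Piezo1 activators.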